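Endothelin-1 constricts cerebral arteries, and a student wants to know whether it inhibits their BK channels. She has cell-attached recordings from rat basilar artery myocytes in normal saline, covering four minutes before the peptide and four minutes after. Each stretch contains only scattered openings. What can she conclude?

These records reflect two influences. Roughly, activity equals A(Ca) × (1 − I), where A is calcium-driven opening and I is fractional inhibition. Resting A is tiny, and endothelin increases it, concealing I. Removing calcium shrinks A further and may disable the enzymes producing I. Therefore A must be large and constant. Establish a plateau with 1 µM ionomycin in calcium-containing saline, then add endothelin without withdrawing ionomycin. Provided imaging shows no additional calcium rise and voltage stays steady, A cancels, leaving I = 1 − activity(both drugs)/activity(ionomycin alone).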